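A working medium for tracing lipid synthesis in fibroblasts contains ten times as much ordinary glucose as labelled galactose. Removing glucose looks like an easy way to strengthen the signal, yet reportedly weakens it. The cells probably need that glucose for energy and for the rest of each lipid molecule.

The general point is that supplying a starting material does not ensure that cells have the means to turn it into product.

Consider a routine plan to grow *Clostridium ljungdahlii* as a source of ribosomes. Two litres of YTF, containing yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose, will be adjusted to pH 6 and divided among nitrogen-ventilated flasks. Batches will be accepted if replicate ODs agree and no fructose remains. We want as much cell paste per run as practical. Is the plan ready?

The plan accounts for the starting material alone, although conversion into cells can be held back by any other necessity. Fructose stands where galactose did, cell paste replaces labelled lipid, and trace metal provides the support. Unlike the glucose, however, nothing has been removed, so keeping to the standard recipe offers no protection. Metal-starved cells can burn through their sugar reproducibly while growing little. Both acceptance tests would therefore pass while about 40% of the attainable paste was lost.

The plan needs one addition, because standard YTF is iron-limited for *C. ljungdahlii*. Add 11.2 mg of iron(II) sulfate heptahydrate to the two litres, giving 20 µM. Expect an OD near 2 rather than 1.2, and bring the harvest forward from about two days to one. Also follow CO₂ output, or sample sugar frequently, and accept the medium only if the metabolic rate keeps rising until fructose is exhausted, with no long plateau beforehand.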